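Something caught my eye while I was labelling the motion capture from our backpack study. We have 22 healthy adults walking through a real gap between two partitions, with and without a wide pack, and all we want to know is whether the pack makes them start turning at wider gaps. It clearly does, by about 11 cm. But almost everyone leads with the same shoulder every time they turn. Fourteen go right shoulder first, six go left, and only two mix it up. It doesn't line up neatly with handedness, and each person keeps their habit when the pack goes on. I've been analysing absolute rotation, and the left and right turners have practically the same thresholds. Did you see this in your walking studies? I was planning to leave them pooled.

Leave them pooled. I have no walking studies of my own to compare, but a consistent leading shoulder is unsurprising, as turning preferences are common and only loosely related to handedness. Absolute rotation is the right measure for your question. Each person keeps the same habit in both conditions, and left and right turners have practically the same thresholds, so direction doesn't explain your 11 cm effect.

Report the paired difference with its confidence interval, and add a sentence such as: "Fourteen participants consistently led with the right shoulder, six with the left and two varied; preferences were unchanged by the pack and thresholds were similar, so absolute rotation was pooled across directions."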